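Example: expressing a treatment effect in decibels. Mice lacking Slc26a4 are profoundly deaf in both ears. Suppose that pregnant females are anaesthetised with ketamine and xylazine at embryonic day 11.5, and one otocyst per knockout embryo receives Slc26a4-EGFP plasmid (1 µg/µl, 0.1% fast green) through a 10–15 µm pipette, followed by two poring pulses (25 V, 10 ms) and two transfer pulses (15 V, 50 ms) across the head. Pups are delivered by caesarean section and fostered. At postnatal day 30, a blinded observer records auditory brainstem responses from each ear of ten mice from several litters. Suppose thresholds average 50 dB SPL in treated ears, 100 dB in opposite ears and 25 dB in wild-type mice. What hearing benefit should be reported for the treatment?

A lower threshold means better hearing, so the benefit is the untreated threshold minus the treated threshold. The opposite ear is the right comparison because it shares the animal's genotype, age, anaesthetic exposure, delivery and fostering. The difference is calculated within each mouse and then averaged over the ten mice, giving 100 − 50 = 50 dB.

Only the treated otocyst was punctured and injected, so it is reasonable to ask whether the procedure caused lasting damage that hides some of the benefit. Any such damage would raise the treated threshold, so it could not create an improvement in an ear that would otherwise be profoundly deaf. Its possible size is also limited. Treated ears are within 50 − 25 = 25 dB of wild type, so injury and incomplete rescue together account for only that much. Most importantly, injection and pulsing are part of this treatment, and any cost they carry belongs in its net benefit. Separating that cost would help to explain the remaining deficit, but it would not alter the gain achieved.

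Untreated ears are 100 − 25 = 75 dB worse than wild type, so the treatment closes 50 of those 75 dB, or two-thirds of the threshold gap. The result to report is a mean hearing improvement of 50 dB over the untreated ear at postnatal day 30, with thresholds remaining 25 dB above wild type.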